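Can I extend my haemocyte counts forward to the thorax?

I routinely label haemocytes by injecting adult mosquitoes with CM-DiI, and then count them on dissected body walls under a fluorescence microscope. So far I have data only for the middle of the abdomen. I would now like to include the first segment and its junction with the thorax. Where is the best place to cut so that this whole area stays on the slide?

Best answer: Make no cut until you have counted. Both splitting the thorax and pulling off the abdomen disrupt the flight muscles. Disrupted fibres take up CM-DiI non-specifically, and haemocytes disappear against the glow even though they are still on your slide. Do not rely on washes or fixative to prevent this.

Use a small injection wound outside the area, delivering PBS containing about 75 µM CM-DiI and 0.75 mM Hoechst 33342. After the live mosquito has spent 20 minutes at 27°C, anaesthetise it on ice. Restrain it whole on a slide, dorsal side up, with the wings out of the way and the thorax uncompressed. Straight away, focus through the cuticle and count within consistent landmarks, confirming nuclei where possible.

There is no established factor for correcting dissected counts. You can estimate your own loss by recounting the same individuals after dissection and subtracting that from their intact counts. Bear in mind that pigment and depth can still conceal some cells in whole animals. None of this undermines your existing mid-abdominal data.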